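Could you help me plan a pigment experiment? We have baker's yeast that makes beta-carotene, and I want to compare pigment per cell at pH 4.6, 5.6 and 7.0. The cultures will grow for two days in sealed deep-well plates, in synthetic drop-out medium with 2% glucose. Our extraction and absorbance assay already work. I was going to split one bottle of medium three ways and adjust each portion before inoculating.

Those portions would all acidify as the cells consumed ammonium, erasing much of your comparison. Strong buffer would confound it too, because about 35 mM citrate-phosphate is enough to delay growth substantially at pH 7.

1. Reduce the drift at its source by supplying 2.5 g/L ammonium sulfate plus 2.5 g/L urea. They move pH in opposite directions. Keep both, since urea alone raises pH and can greatly slow this species.
2. Add 1.7 g/L nitrogen base without ammonium sulfate or amino acids, your glucose and your drop-out mix.
3. Buffer every condition lightly. Use disodium phosphate and citric acid at 9.4 and 5.3 mM for pH 4.6, 11.6 and 4.2 mM for pH 5.6, and 16.5 and 1.8 mM for pH 7.0.
4. Trim the pH with either component and sterilize by filtration to protect the urea.
5. Pilot your actual plates, because sealed deep wells are untested. Compare lag, growth rate and final density with ordinary medium, and measure initial, midpoint and harvest pH.

Allow for a fall of up to about half a unit, and report pigment against measured pH.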